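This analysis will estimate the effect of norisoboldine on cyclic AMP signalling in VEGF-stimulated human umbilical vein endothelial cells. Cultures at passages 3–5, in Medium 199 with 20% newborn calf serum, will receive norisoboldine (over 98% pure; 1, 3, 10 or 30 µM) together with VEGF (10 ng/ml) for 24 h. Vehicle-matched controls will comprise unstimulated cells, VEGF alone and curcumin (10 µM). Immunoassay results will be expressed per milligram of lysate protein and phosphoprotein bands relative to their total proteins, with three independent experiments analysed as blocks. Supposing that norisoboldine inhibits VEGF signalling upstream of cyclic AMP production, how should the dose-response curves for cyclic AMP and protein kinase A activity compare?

From the cell's position, VEGF and norisoboldine arrive together, so the inhibitor can act as the response develops. Receptor signalling peaks within minutes and then adapts, while the cell spends the rest of the day in rich serum with continued exposure to both. Cyclic AMP turns over quickly, and protein kinase A follows it closely. At harvest, both therefore report the sustained state at 24 hours.

Could the cell simply be dying? To mimic inhibition, injury would have to lower cyclic AMP per milligram and phosphorylation per total protein across the active doses. Detached cells largely leave with the medium, and your normalization handles reduced cell numbers. Sick attached cells could still mislead, but 1–30 µM of this alkaloid in 20% serum gives little reason to expect widespread injury. A parallel viability measurement at 30 µM would be adequate reassurance.

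The more practical limit is how much VEGF response remains. Serum raises background signalling, and VEGF influences cyclic AMP indirectly, for example through prostacyclin, so the late increase may be modest. Your unstimulated and VEGF-only controls measure that window directly. If they coincide, flat curves would say nothing about the mechanism, and you would need an earlier harvest. Lyse promptly and identically, with phosphodiesterase and phosphatase inhibition as appropriate, because a cell left waiting in wash buffer resets within minutes. Any kinase assay should also omit added cyclic AMP, which would reveal total capacity instead of activation.

Under your supposition, the two curves should fall together with dose, from the VEGF-only level towards the unstimulated level, over a broadly similar concentration range. Their midpoints and percentage changes need not match exactly, because kinase activation is cooperative and saturable. That agreement would be consistent with action upstream of cyclic AMP, although it would not by itself distinguish reduced production from faster breakdown.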